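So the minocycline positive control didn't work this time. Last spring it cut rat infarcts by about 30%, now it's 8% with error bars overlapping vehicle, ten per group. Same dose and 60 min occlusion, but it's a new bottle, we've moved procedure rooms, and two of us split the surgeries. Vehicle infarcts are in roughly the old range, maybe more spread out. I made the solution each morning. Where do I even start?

Start by plotting individual infarcts by surgeon and date, with a confidence interval on the treatment effect. My best bet is that added surgical variability has hidden a modest effect. With an SD around 30% of the mean, ten per group gives only about 55% power for a 30% reduction, so the two runs may not really disagree.

1. Check the surgeons. Compare vehicle infarcts, exclusions and treatment allocation for each of you. Standardize filaments, require a Doppler drop of about 70% with confirmed reperfusion, and randomize within surgeon.
2. Check cage-side temperature in both rooms. Different cooling during occlusion or recovery changes infarct size, and unwarmed rats can lose 2 to 3°C within an hour of waking from isoflurane. A cooler room last spring could have boosted the drug's effect even if both groups cooled equally, though that's unproven. Hold rats at 37°C during surgery, keep cages half over a 37°C mat for about six hours, and log core temperatures from waking through 24 hours.
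3. Check the bottle. Compare salt form, potency and storage, although the hydrochloride correction is only about 7%. Protect solutions from light, match the old pH and dosing time, and compare lots by HPLC if you can.

If nothing stands out, have both studies remeasured blind with edema correction. Then repeat with one surgeon and about 17 per group, adding an old-bottle arm if it's still in date. Minocycline's protection varies between labs, so if it fails again, intraischemic hypothermia at 33°C is a more dependable positive control.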